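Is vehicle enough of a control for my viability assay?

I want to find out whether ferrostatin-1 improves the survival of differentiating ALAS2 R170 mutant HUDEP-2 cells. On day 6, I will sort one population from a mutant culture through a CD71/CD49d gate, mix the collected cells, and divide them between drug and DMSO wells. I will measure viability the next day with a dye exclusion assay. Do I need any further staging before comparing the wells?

Your vehicle wells are a valid control, and this comparison needs no further staging.

CD71 and CD49d cause trouble when they are used to rank or match these mutants against wild type. The heme-deficient mutant cells display less of both, as though they were further along, while stained slides show proportionally fewer mature cells. Passing two genotypes through the same gate therefore does not guarantee matching stages. For that kind of comparison, you would count morphological stages as well and report both readouts.

You, however, are dividing a single sorted population. Whether the markers or the slides better reflect its maturity, both arms start with the same mixture of stages. A difference in starting stage cannot account for a drug effect.

Here is how I would run it:

1. Sort the population into one tube, and save the gate settings so that you can describe and repeat the selection.

2. Mix gently and seed equal numbers of cells in the same medium, resuspending as you go so that every well gets a representative sample.

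3. Add drug or vehicle at the same time, with the same final DMSO concentration throughout. Spread both treatments across the plate.

4. Incubate the wells together, then read them with the same dye, timing and instrument settings.

5. Divide live cells by total cells for each well, and compare drug with vehicle within that sort.

6. Repeat with independent differentiations, splitting each sorted population between both arms and treating the results as pairs.

In your methods, identify the cells by genotype, day and gate, for example "day-6 mutant cells sorted on CD71 and CD49d." That tells readers exactly what you treated without assigning it a stage. Go ahead with the design you have, and report the drug's effect on viability relative to vehicle.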